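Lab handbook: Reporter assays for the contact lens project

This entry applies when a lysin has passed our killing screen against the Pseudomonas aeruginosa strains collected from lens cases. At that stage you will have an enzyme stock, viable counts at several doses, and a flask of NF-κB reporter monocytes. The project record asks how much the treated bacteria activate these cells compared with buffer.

1. Treat washed bacteria in endotoxin-free buffer at a dose that leaves no colonies, because survivors can kill monocytes.
2. Leave the main sample unfiltered. A 0.22 µm membrane can remove its entire activity, possibly by catching lysin-bound aggregates. Save unspun lysate too, since centrifugation may remove them.
3. Filter a matched aliquot. The evidence is sparse, so each enzyme needs its own comparison.
4. Plate 100 µL per fraction, neutralizing the lysin so that survivors can grow. Proceed only if plates remain clear overnight at 37°C. Otherwise, strengthen the treatment.
5. Resuspend any settled debris, then add 20 µL to 50,000 monocytes in 180 µL. Incubate triplicate dilutions for 20 hours with effective antibiotics to suppress undetected bacteria.
6. Include buffer, lysin alone, untreated culture filtrate, known agonists and a viability test to expose background, unresponsive cells or toxicity. Active culture filtrate does not prove that lysate tolerates filtering.
7. Record signal divided by buffer signal. For clear responses in the linear range, fractional loss is (unfiltered fold − filtered fold)/(unfiltered fold − 1). If filtering or spinning lowers activity, report the less processed sample, which better represents the killed bacteria.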